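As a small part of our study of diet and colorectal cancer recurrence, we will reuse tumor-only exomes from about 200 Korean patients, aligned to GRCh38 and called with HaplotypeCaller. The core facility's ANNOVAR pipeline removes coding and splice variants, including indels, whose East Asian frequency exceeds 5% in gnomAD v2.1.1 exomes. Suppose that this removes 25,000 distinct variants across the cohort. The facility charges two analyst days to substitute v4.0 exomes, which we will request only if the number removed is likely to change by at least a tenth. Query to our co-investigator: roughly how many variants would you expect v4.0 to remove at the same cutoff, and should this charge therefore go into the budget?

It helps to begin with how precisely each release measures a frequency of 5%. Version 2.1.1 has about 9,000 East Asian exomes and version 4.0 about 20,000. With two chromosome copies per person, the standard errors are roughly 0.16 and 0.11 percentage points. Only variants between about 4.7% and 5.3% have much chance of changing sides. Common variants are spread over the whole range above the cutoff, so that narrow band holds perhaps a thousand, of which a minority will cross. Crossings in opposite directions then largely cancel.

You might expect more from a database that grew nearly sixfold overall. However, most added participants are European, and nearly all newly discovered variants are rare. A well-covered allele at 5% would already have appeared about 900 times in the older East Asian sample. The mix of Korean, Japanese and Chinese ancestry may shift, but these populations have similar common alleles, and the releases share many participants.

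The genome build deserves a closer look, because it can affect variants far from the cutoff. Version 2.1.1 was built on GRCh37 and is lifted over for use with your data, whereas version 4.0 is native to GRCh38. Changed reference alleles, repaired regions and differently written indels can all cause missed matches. Your facility filters through ANNOVAR, which looks up each call by position and allele. When that lookup fails, there is no frequency to exceed 5%, and the variant stays in as though it were rare. So how complete is the older table for your calls? The calculation above covers only alleles listed in both releases. It puts no ceiling on those lost in conversion, poorly captured or called differently.

One could easily guess that such gaps are few in coding sequence, and nothing in your description would correct the guess. It took an experimental test to learn that even very common alleles can be absent, and that the newer one tends to remove around a quarter more in data like yours. The basis for that size is slim and the causes have not been separated. Looking up a random few hundred of your surviving variants in v4.0 would give a rough local check.

Expect about 31,000 removals, give or take a few thousand, and include the two analyst days. The change is likely to clear your threshold of 2,500.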